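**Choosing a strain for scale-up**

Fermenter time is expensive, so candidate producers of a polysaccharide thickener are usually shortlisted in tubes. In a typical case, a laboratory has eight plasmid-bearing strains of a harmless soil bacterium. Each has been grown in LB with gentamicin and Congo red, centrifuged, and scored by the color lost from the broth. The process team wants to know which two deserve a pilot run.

Repeat the screen before choosing. Gentamicin can precipitate Congo red, so these scores may combine polymer binding with insoluble dye. Subtracting a sterile control cannot secure the ranking, because cells may change how much precipitates. Keep selection in the starter cultures, resuspend the cells in antibiotic-free LB, and omit gentamicin from every assay culture and control. Choose from the new scores after checking biomass and plasmid retention. The size of the interference is not established, so examine it by incubating and spinning sterile dye medium with and without the antibiotic.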